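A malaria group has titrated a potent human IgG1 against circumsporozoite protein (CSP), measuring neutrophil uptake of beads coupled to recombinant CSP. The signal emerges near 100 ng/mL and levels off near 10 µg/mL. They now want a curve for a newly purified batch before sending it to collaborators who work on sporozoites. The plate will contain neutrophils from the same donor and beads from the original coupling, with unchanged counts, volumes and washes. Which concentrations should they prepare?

The range follows from how the signal forms. IgG weighs about 150,000 g/mol, so 1 µL at 1 ng/mL contains about 4 × 10⁶ molecules. For concentration C in ng/mL, volume V in µL and N targets, each target has 4 × 10⁶ × C × V ÷ N molecules available.

Suppose uptake requires T bound molecules, and a fraction f of the supply stays bound. The threshold concentration is then C = T × N ÷ (4 × 10⁶ × f × V).

Replacing beads with live sporozoites may raise f or lower T, perhaps because native CSP is densely repeated. The mechanism is uncertain, but uptake can then occur well below the bead floor, which is why live titrations should center on a few ng/mL.

Here the targets are the same beads, handled identically. Nothing about them changes any term, so the existing range applies. Prepare threefold dilutions from 30 µg/mL to about 14 ng/mL, run the old batch and a no-antibody control alongside, and compare the curves as usual.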